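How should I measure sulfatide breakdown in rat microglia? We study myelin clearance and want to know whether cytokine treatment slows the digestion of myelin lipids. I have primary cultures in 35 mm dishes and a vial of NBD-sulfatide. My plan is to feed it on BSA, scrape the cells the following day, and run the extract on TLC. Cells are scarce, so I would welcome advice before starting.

I would change both the carrier and the sample. Sulfatide carries a negative charge, so you can deliver it as you would a plasmid. Take up 5 nmol dried probe in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add that to one dish. Other transfection reagents are not necessarily equivalent. Uptake can be about three to four times that with BSA, but the gain in microglia is unknown, so first compare viability and label per milligram of protein with each carrier.

After 6 hours at 37 °C, wash and give fresh phenol red-free medium for 18 hours. Save that medium! Most fluorescent products end up there, and your plan would discard them. Bind them to conditioned C18, rinse with 4 mM HCl, elute with chloroform/methanol (1:1), and dry. Develop the redissolved lipids in chloroform/methanol/acetic acid (190:9:1) alongside NBD-labeled sulfatide, galactosylceramide and fatty acid.

Microglia can release the fatty acid even without arylsulfatase A, apparently by direct deacylation. Look for galactosylceramide before attributing any cytokine effect to that enzyme.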